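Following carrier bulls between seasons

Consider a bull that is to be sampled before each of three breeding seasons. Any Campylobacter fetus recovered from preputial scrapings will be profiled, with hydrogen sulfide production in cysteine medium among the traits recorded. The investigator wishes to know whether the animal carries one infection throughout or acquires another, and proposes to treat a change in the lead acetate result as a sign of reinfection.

A change in the 72-hour result is insufficient for this purpose. Within subsp. venerealis, some biovar intermedius isolates are negative at that point, so an apparent switch to biovar venerealis may be no switch at all. Reincubate negative vials and read them at five days. This recovers most of the overlooked intermedius isolates without turning biovar venerealis positive.

Verify each season's subspecies first by PCR for both nahE and ISCfe1, ideally with ISC2 primers. Accompany every test for five days with a blank vial, a biovar venerealis control and an H2S-producing intermedius control. Unless the producer alone blackens, examine purity and reagents before comparing seasons.

Resolve lasting negatives by L-cysteine transporter PCR, in which venerealis gives 310 bp and intermedius gives 714 bp. Where a white strip accompanies the larger product, record both and favour intermedius.

Matching biovars are compatible with either persistence or reinfection. Flag the bull as possibly carrying a different strain only when the biovar difference survives the later reading and the PCR.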